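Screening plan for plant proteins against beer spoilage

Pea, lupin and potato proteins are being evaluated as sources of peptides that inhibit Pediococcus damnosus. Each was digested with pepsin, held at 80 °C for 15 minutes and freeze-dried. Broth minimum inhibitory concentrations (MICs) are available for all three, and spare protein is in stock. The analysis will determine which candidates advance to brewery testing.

Before rejecting any candidate, we will remake its digest and inactivate pepsin without heat, adding 1 M NaOH gradually until the pH settles at 8.0. Heating can weaken lactoferrin hydrolysates many times over despite lactoferricin's heat tolerance, so one robust peptide cannot vouch for a mixture.

As this is unconfirmed for plant proteins, half of each new digest will instead be heated, with final pH and salt matched. A heated MIC at least four times its unheated partner across independent preparations will suggest real damage. Advancement will depend on the unheated MICs.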